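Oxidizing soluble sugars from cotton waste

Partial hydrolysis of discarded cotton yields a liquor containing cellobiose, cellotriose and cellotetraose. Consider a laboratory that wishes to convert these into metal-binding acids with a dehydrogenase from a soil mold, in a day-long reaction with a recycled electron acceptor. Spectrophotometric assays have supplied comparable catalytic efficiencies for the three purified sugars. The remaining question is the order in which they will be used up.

Most workers would begin with the competition equation, vA/vB = (kcat/KM)A[A] / ((kcat/KM)B[B]), and predict parallel consumption. This is only a hypothesis. Sugars with similar apparent constants, and even similar individual time courses, can be consumed unequally once combined, with longer chains going first. The deciding measurement must therefore be made in a mixture under the intended reaction conditions.

First, prepare each sugar alone and all three together, in triplicate. Begin with 5 mM of each sugar and 0.2 mM benzoquinone in 10 mM ammonium acetate. Add about 1 mU of dehydrogenase per micromole of sugar and a threefold excess of laccase activity. The mixture has three times the reducing ends and receives three times as much of both enzymes.

Second, sample at 1, 3, 7 and 24 hours, adjusting after a pilot. Preferences are visible only while conversion is incomplete.

Third, measure every sugar and acid by hydrophilic interaction chromatography with evaporative light scattering detection, fitting a quadratic calibration for each. Complete oxidation with an oligosaccharide oxidase and catalase supplies acid standards. Negative-mode electrospray mass spectrometry with ammonium chloride offers a quicker screen, in which the deprotonated acid lies 20 m/z below the sugar's chloride adduct. The peak height ratio product/(product + substrate) can overstate midway conversion by roughly 20 percentage points, so calibrate it chromatographically.

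Fourth, verify that sugar plus acid is conserved at each length, because hydrolase contamination can imitate a preference for long chains.

Finally, turn the fractional conversions f into a selectivity, ln(1 − fA)/ln(1 − fB), and compare this with the kcat/KM ratio within both uncertainties. Simple competition keeps it constant. If it drifts, repeat with added product acids.

The cause of such departures is unknown, and the evidence is largely semi-quantitative and confined to one AA3_1 enzyme and chains of two to four residues. Pending mixture data, state that the efficiencies are similar but that longer chains might still be depleted earlier.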